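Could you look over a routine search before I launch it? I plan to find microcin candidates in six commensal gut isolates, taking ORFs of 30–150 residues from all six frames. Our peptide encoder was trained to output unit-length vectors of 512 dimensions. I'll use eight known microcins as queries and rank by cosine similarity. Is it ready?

You are comparing vectors by direction alone, which can hide a true match if their lengths also carry information. That is the probable, though untested, reason why cosine can miss a microcin with every query when mean-pooled ESM-1b vectors are searched across a genome. Labs report mixed results, so with that model you should check that known members are recovered, and favour Manhattan or Euclidean distance on unnormalized vectors.

Your encoder, however, gives every peptide the same length, so cosine has no length information to throw away. On unit vectors, squared Euclidean distance equals two minus twice the cosine, and switching would return the same list in the same order. Keep cosine, run your eight queries, and inspect the leading candidates as usual.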